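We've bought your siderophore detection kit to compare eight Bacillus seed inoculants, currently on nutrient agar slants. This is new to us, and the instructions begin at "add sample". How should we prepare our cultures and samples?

Grow the strains in a low-iron liquid medium and use the cell-free supernatant as your sample. Nutrient agar and broth contain enough iron to suppress siderophore production.

Streak each slant to check purity, then inoculate one colony into 5 mL of low-iron medium. A reasonable starting recipe per litre is 10 g glucose, 1 g ammonium chloride, 3 g low-iron casamino acids, 0.3 g monopotassium phosphate and 0.2 g magnesium sulfate heptahydrate, with 50 mM MOPS at pH 7.0, filter sterilised. A good producer can look weak or negative on one carbon source, so also run a version with sodium succinate replacing glucose and, if feasible, one with sucrose. Avoid citrate, EDTA and high phosphate in the assay, as they interfere with the usual chrome azurol S (CAS) chemistry. Use ultrapure water and plastic flasks, or glass soaked overnight in 1 M hydrochloric acid and rinsed well.

Grow overnight at 30 °C and 180 rpm, wash the cells twice in fresh medium, and inoculate 10 mL in a 50 mL flask to an OD600 of 0.05. Prepare three independent cultures per strain in each medium, plus uninoculated medium and, ideally, a known producer. A parallel culture with 50 µM ferric chloride, read against its own blank, should give much less signal.

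Sample at 24, 48 and 72 hours, because strains peak at different times. Record OD600, spin 1 mL at 10,000 g for five minutes, and pass the supernatant through a 0.22 µm filter. Check that the pH is near neutral, then assay that day or freeze at −20 °C.

Follow the kit's volumes and timing, with matching uninoculated medium as the reference. For a CAS readout at 630 nm, percent siderophore units are 100 × (reference absorbance minus sample absorbance) divided by reference absorbance. Dilute strong samples in medium, as the response levels off, and compare each strain's best result across media at the same dilution, alongside its growth.

Try two strains first to check the media. If growth is poor, add 1 µM iron and a vitamin mix in preference to yeast extract, which brings an unknown amount of iron. Low phosphate may also limit some strains, so if growth or signal stays weak, try ten times as much, diluting both supernatant and reference fivefold in water before assaying.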